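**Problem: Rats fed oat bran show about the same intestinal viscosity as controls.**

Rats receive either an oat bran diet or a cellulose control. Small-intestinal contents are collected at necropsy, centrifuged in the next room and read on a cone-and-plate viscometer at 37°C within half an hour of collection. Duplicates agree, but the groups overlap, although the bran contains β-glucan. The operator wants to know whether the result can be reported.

The standard approach is to spin the digesta and read the supernatant directly, and its weakness appears when samples have been frozen. Freezing and thawing can conceal almost the entire contribution of β-glucan, probably because the polymer aggregates. Stored samples, controls included, therefore need readings before and after 10 minutes at 80°C.

These contents reached the instrument within half an hour of collection and were never frozen, so that explanation does not apply. Direct measurement is the right way to obtain physiological values, and no heating step is needed. Complete the ordinary checks and analysis.

1. Verify the viscometer with a standard near the viscosity of the samples. Check the cone gap and confirm that torque falls within the reliable range.
2. Confirm that every rat was sampled from the same segment at a similar interval after feeding, and that no rinsing fluid diluted the contents.
3. Confirm that all samples were mixed and spun alike, for example at 12,000 × g for 10 minutes, and that no pellet was carried over.
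4. Check that every reading used 37°C and the same shear rate, since viscosity can depend strongly on both.
5. Average the duplicates for each rat. Calculate the diet effect as mean oat bran viscosity minus mean control viscosity. If the spread grows with the mean, analyze the logarithms and give a ratio.
6. Report the estimate with its confidence interval and the measurement conditions.

If these checks pass, report that no difference in supernatant viscosity was detected. The interval shows how large an effect remains plausible. A modest dose, poor solubility or low molecular weight can each leave β-glucan with little thickening power, and analyzing the feed can help distinguish them. The conclusion covers the liquid phase only, because centrifugation removes any contribution from insoluble bran particles.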